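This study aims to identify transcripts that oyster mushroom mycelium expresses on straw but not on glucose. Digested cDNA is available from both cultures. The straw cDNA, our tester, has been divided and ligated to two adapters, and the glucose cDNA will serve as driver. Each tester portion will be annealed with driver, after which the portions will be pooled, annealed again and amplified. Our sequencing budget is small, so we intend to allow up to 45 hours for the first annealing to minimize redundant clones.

The main design decision is to couple the long first hybridization to an increase in polyethylene glycol (PEG) for the second. Exponential amplification needs hybrids with both adapters, which form only after pooling, from strands that are still single. A long first step leaves these so dilute that pairing almost ceases. Extending the time alone could therefore cost us the whole library. Added PEG raises their effective concentration and sets pairing going again.

1. We will spike the tester with a trace of foreign marker fragment, ligated to the matching adapters and absent from the driver.
2. Each 5 µl reaction will contain 10 ng of one tester, a 60-fold excess of driver, and hybridization buffer with 5% PEG 8000.
3. Reactions will be denatured under oil and held at 68 °C for 8, 24 or 45 hours, with two pairs of tubes per duration.
4. Each pair will be pooled without further denaturation. One pool per duration will stay at 5% PEG, and the other will go to 15%. The addition equals pooled volume × (target − current)/(stock − target), which is 2.5 µl of 55% stock for 10 µl.
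5. After 24 more hours, all pools will be diluted, end-filled and amplified by nested suppression PCR.
6. We will first score whether product forms, without relying on extra cycles to recover blank reactions.
7. Quantitative PCR will compare each product with the starting cDNA. We require the spike to rise and several abundant and rare shared transcripts to converge at low but detectable levels.

We will sequence the most enriched condition that amplifies reliably, which we expect to be 45 hours followed by 15% PEG. Both factors are varied because they interact, and because the guide figure for failure at constant PEG, about 18 hours, rests on limited mammalian evidence. Our input, sequence complexity, salt and PCR sensitivity may shift it.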